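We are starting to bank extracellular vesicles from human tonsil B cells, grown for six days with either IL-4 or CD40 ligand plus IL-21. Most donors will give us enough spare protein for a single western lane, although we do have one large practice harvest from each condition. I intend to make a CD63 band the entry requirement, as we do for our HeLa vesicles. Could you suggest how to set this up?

First use both practice harvests to compare CD9, CD81 and CD63, at about 10 µg per non-reducing lane beside processed cell-free medium. A CD63 requirement could exclude good samples from one treatment. In mouse splenic B cells, seven days of IL-4 alone gives reliably detectable vesicle CD9 but not CD81 or CD63; CD81 becomes strong with LPS, and CD63 with LPS plus IL-4. That evidence is limited, and human cells may differ, so do not assume CD9 either. Adopt whichever marker clearly exceeds the medium control in both conditions.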